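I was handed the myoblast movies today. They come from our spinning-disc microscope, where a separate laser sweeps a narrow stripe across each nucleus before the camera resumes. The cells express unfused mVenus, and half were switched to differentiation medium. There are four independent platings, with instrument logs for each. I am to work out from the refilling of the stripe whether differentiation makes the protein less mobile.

My first need is the logs, because molecules move during the sweep and the camera delay, and neglecting that lowers the fitted diffusion coefficient, D. A stripe also shares the weakness of a spot. Any slow molecules stay under the laser and bleach more deeply, so a few percent could make a single D fall while the fast majority is unaffected.

I cannot assume they exist, since labs get different answers for free fluorescent protein. I have to check these nuclei.

I will simulate the stripe inside each closed nuclear outline with the logged timing, matching bleach strength to the first image. Each condition gets a one-component fit first, through to the end of the tail. Then I will average the residuals and look for an early mismatch that repeats between platings.

Next I will try a second pool, starting at 5% and 1 µm²/s beside a fast pool at 50 µm²/s. It stays only if it removes that mismatch. If so, I will compare fast D and slow fraction separately, bootstrapping over platings.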